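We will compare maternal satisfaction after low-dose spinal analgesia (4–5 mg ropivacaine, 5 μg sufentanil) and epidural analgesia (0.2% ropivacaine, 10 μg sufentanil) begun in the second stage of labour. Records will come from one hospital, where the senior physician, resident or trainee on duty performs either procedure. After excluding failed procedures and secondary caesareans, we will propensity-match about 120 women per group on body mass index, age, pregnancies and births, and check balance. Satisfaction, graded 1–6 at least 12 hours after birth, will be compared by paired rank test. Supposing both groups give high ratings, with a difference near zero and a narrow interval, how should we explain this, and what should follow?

My first thought is that both regimens should relieve second-stage pain. The spinal acts faster, but a rating given at least 12 hours later also reflects the baby's health, staff support and relief that labour is over. High scores leave little room for separation, so a real onset advantage could disappear, although a large difference in dissatisfaction should still show.

I also wonder about who chose and performed each block. Spinals may go to women nearer delivery, and operator seniority isn't matched. But the same staff perform both, and these imbalances would have to offset a substantial benefit almost exactly to create this result. That seems less likely than real similarity.

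Excluding failures and caesareans matters more for scope, since it removes women likely to be unhappy. If failure rates differ appreciably, the techniques could differ overall while successful blocks score alike.

I would conclude that, among women with a working block and vaginal birth, both techniques give similarly high recalled satisfaction, most likely because both provide adequate relief. Either is reasonable, chosen by expected time to delivery and the need for an extendable catheter. I would report exclusions by group and the score distributions. Establishing whether either relieves pain better would need prospective onset times and early pain scores, with failures included.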